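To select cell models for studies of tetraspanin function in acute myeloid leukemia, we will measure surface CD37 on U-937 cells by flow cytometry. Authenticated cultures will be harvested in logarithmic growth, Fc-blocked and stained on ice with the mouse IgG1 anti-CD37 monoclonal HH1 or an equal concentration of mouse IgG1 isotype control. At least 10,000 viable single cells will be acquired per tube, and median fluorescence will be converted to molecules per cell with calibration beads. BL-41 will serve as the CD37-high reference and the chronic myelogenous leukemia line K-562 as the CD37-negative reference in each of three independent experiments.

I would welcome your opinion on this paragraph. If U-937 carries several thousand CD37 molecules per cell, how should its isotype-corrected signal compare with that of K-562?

My first thought is about Fc receptors, because U-937 is monocytic and both it and K-562 carry CD32, which can bind mouse IgG1. To create a false positive, though, that binding would have to survive blocking and be substantially greater for HH1 than for the same concentration of the same isotype. With each line corrected against its own control, I expect only a small residual.

Next I wonder whether several thousand molecules are enough to see. With a bright fluorophore such as PE, a conventional cytometer detects roughly several hundred to a thousand bound antibodies per cell. Even if bivalent binding halves the number of antibodies relative to antigen, U-937 should clear that limit. A dim dye could make the shift marginal against autofluorescence, but histograms can overlap while their medians remain reproducibly different. Staining on ice should also keep losses from internalization small.

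So I expect the isotype-corrected U-937 signal to be clearly above that of K-562, which should sit near zero, and probably well below that of BL-41. It will most likely appear as a modest shift of the whole population. I would report the difference in calibrated units, since a fold change over a near-zero K-562 value would be unstable. The paragraph is sound as it stands, and I would add only the fluorophore, the bead type and a statement that HH1 is used at saturation, noting that the beads strictly measure antibody-binding capacity.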